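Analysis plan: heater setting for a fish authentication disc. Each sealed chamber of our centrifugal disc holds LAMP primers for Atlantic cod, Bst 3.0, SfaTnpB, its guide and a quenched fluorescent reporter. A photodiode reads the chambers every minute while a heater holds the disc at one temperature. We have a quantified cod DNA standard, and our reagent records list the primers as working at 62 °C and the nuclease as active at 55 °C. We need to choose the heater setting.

We will run complete discs from 42 to 54 °C in 2 °C steps, ranking settings by reporter fluorescence from 1,000 copies above no-template chambers. Ordinary LAMP temperatures, even 55 °C, can amplify without giving signal. Each activated nuclease cuts many reporters, so protecting its activity outweighs making enough DNA for a gel.

If primers or polymerase suppress cleavage of reporter with preformed amplicon, we will dilute them. We will then choose the temperature consistently detecting the fewest copies with negative blanks. We expect 46–48 °C, but that rests on limited evidence and needs checking on the disc.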